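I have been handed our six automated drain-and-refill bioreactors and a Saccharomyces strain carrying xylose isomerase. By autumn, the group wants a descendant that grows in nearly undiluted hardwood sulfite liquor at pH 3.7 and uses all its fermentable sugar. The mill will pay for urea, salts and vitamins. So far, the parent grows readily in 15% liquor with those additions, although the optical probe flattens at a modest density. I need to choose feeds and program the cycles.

My first thought is to feed everything the mill's recipe. But yeast takes hexoses, then acetate, then xylose. If an underfed culture stops early, each refill probably rewards survival and a quick start, and I could get tolerant cells that leave xylose behind. Lines grown dense on yeast extract can reach that last phase, and some later finish it on cheap nutrients too. So this is my plan.

1. I will give four reactors 10 g/L yeast extract, though that split is a judgment call. Two get 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄, 0.5 g/L MgSO₄·7H₂O, vitamins and trace elements.
2. I will begin at 15% liquor, with 50 mM potassium hydrogen phthalate because acetate uptake raises pH. I will add 20 g/L xylose below 30% liquor, then 10 g/L up to 50%.
3. Each cycle must restart at OD600 0.1 or less, since crowded cells withstand inhibitors without adapting. If too much broth remains after draining, I will drain and refill twice.
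4. I will cycle as growth flattens, confirming that xylose is gone. A mineral line stuck low with xylose left gets a yeast extract branch.
5. Whenever lag and final density stop improving, I will strengthen the liquor, aiming for about 90%.
6. I will screen isolates from every reactor in concentrated liquor with the mill's nutrients, ranking residual xylose and final biomass above lag. Some extract-fed clones may do badly there, and growth on clean xylose medium cannot substitute for this test.

Any production pathway added later means rechecking tolerance. The evidence for this approach is narrow, and inoculum size or oxygen may matter alongside nutrition, so I will match those across reactors. If the mineral lines keep finishing their xylose, I may not need the extract.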